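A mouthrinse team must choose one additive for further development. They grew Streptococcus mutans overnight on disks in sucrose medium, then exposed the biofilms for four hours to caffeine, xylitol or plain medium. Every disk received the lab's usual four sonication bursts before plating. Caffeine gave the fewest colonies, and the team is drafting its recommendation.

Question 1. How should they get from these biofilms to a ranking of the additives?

Answer. They should first find how much sonication breaks up the toughest treated biofilm, then repeat the comparison with that amount for every disk.

To find it, they sonicate pilot disks from all three groups for 4, 8, 12 and 16 cycles, each 10 seconds on and 10 seconds off, keeping the samples ice-cold. They photograph at least three transmitted-light fields per sample and calculate:

Aggregated fraction = area of objects larger than a cell pair ÷ total cell area.

Thick clumps hold more cells than their area suggests, so even a few matter. The right routine is the shortest that leaves this fraction similarly low in all groups. After checking that it does not lower viable counts from control disks, they can plate fresh biofilms and rank the additives by log10(control count ÷ treated count).

Question 2. Why might the existing counts pick the wrong winner?

Answer. Both additives can toughen an established biofilm within four hours, even while slowing growth. Stress induces the surface lectin GbpC, which seems to fasten cells to the glucan already around them. Bursts that separate control cells then leave treated cells in clumps, and each clump yields just one colony. Caffeine tends to toughen more than xylitol, so its lead could reflect cohesion as well as killing. This counting bias is inferred, and its size is unknown. Plating the pilot samples would reveal it, because treated counts should climb as the clumps disappear.

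Question 3. How can they tell whether their chosen additive makes the biofilm harder to break apart?

Answer. They give separate disks the mild routine that only just disperses controls and score the aggregates that remain. More aggregates after treatment indicate greater cohesion, which belongs in the recommendation alongside survival. The evidence for toughening comes from one strain background in vitro, so they should not assume it holds in the mouth.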